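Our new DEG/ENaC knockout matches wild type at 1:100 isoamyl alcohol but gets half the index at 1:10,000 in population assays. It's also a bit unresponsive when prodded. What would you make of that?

I'd suspect a late start or sluggishness before an olfactory defect. Washing makes touch-insensitive mec-4 worms clump for about 15 minutes, and your knockout may do likewise. Slow starters can still find a strong source, but may miss a weak one before it fades.

1. Check movement first. Look for clumps, count worms left at the origin at 10, 30 and 60 minutes, and measure speed without odor.
2. Give both strains 15 minutes to disperse (longer if needed) before adding the 1:10,000 odor, then add azide 5 minutes later. After more than 2 hours, score only worms at the two spots. Picking instead of washing also works, but is noisier. Recovery points to a late start or slow movement.
3. Try dilute diacetyl, sensed by AWA rather than AWC. A similar deficit suggests a general problem, though touch loss can itself weaken AWA responses.

If animals moving normally still orient poorly, reduced sensitivity becomes plausible. Confirm that with a second allele or cell-specific rescue, and include mec-4 as a sluggish, touch-insensitive comparison. Once dispersed, it can outperform wild type on dilute isoamyl alcohol.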